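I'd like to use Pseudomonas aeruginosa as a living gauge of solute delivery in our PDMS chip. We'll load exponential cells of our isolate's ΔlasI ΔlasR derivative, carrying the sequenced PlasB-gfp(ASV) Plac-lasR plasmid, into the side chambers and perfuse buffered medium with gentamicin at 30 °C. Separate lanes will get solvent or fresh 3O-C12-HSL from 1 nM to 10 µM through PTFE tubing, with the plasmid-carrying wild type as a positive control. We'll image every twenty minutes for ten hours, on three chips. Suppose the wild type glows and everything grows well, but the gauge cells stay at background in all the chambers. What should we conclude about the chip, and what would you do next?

Dark gauge cells would tell you little about the chip, because your positive control bypasses the steps in doubt. The wild type makes its own signal and has its own chromosomal lasR. Its glow shows that the promoter, fluorophore and imaging work, but it could glow with no delivery at all, and with no useful LasR coming from the plasmid.

Several explanations fit poorly. Oxygen shortage or rapid turnover of the unstable GFP should also dim the wild type. Plasmid loss is unlikely in cells growing well under gentamicin, and fresh signal in buffered medium at 30 °C should not hydrolyse enough to silence every dose.

Loss into PDMS is a real risk, since 3O-C12-HSL is hydrophobic and side chambers have a lot of wall for their volume. However, a working LasR reporter should respond in the nanomolar range, so your top lane would need to lose roughly 99.9% of its signal throughout ten hours of replenishment. That is conceivable at slow flow, but I would sooner expect a delayed or shifted response, with some glow near the inlet.

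Uniform darkness therefore makes me lean towards a gauge that cannot respond. Sequencing does not show that Plac makes enough LasR in this isolate (labs have had mixed results with such cassettes), and the deletion strain could carry a secondary change affecting regulation or efflux. I can't tell which from these facts, and nothing described shows it ever responding to added signal.

I would draw no conclusion about delivery yet, and next run the same gauge culture in glass tubes with the same medium, signal stock and dose series at 30 °C. If it stays dark, the fault lies with the strain or stock, and the chip remains untested. If it lights, give those cells effluent from the 10 µM lane. Inactive effluent would point to loss along the flow path, while active effluent would narrow the problem to the side chambers.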